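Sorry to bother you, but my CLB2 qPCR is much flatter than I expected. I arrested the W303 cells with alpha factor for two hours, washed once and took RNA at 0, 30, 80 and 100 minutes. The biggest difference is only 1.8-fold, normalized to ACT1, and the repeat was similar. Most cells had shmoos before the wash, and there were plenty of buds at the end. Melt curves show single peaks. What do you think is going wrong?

My best bet is that you're missing the peak. In YPD at 30°C, CLB2 usually peaks around 50 to 70 minutes after release, so your samples could fall on either side. There are three things I'd address, in this order.

1. The sampling gap is too wide. Collect every 10 minutes for two hours, fixing cells alongside for bud counts and DAPI. CLB2 should peak shortly before most nuclei divide.

2. One wash may leave enough pheromone to stagger the release, especially in a bar1 strain. Wash two or three times and release into warm YPD with 50 µg/mL pronase. Most cells should bud within a 20-minute window, which an endpoint count can't show.

3. Your baseline may be too high, since CLB2 should be very low in arrested cells. Look for at least 95% unbudded cells. If the strain is BAR1, arrest at an OD600 near 0.2 with 5 µg/mL alpha factor and redose after an hour. Genomic DNA also raises the baseline while giving single melt peaks.

Run no-RT controls on your existing RNA first, and treat with DNase if they come within five cycles of the samples. Then do the denser series with CLN2 included, which should peak around 20 to 30 minutes. If both genes stay flat despite sharp budding, check primer efficiency with a cDNA dilution series.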